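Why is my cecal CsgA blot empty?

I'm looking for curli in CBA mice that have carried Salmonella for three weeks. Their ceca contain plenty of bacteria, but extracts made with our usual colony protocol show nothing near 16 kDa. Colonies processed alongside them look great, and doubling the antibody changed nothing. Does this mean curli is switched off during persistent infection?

Not necessarily. Tissue curli can withstand the single acid treatment used for colonies and stay in the well. In a hood, disperse your washed, SDS-insoluble pellet in 500 µL of 90% formic acid, freeze at −80°C for an hour, and lyophilize for 24 hours using acid-compatible equipment. Do this three times with fresh acid.

Blot the wells too, with uninfected cecum as a control. Look for monomer and dimer, and give well-only samples further rounds. Evidence is thin, so check that signal shifts downward across zero, one and three rounds.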